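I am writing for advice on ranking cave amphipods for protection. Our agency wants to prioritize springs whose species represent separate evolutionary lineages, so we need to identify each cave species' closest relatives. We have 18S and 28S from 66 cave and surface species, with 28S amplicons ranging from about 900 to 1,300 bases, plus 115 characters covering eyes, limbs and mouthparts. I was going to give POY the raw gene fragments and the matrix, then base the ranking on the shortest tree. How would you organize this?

Build the ranking on a tree in which most nucleotide homologies were decided without the morphology. Cave animals often converge in form, and POY can realign raw fragments to accommodate that resemblance, even when all changes cost the same. Distinct lineages might then look like redundant relatives. Sequences may also cluster simply by length.

1. Match the sequences to secondary-structure templates, among close relatives first and then overall. Use RNAalifold or Mfold for unclear parts, and verify stems through substitutions that preserve pairing.

2. Freeze everything that aligns confidently across all taxa by reading it in as prealigned. Keep gaps as a fifth state and use equal costs. This step matters most.

3. Make each variable loop, expanding stem or slipped pairing its own unaligned fragment. Combine a variable stem tip with its terminal loop, since bases can pass between them.

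4. Separate alternative structures and insertions in different helices. Treat a helix's presence or absence as a single character, and drop the bases of novel helices that have no counterpart.

5. Add morphology at weight one and search all partitions jointly.

6. If you explore costs, alter them only for ambiguous fragments. Set the morphological weight to molecular tree length under the new costs divided by its equal-cost length. Choose the lowest value of (combined length − sum of separate partition lengths) / combined length.

7. Give Bremer values. Resampling here draws whole fragments, unlike site resampling, and neither measure covers alignment uncertainty.

Experience with this approach is narrow and suggests steadier trees without proving them correct. Misfolded regions stay misaligned, and morphology still affects the free fragments. Check your ranking against frozen sites alone, all DNA, morphology alone, an unconstrained combined run and, if possible, another matrix. Flag springs whose priority depends on a strong molecular clade dissolving as the implied alignment shifts. An unconstrained tree earns no preference for being shorter, because extra freedom lowers cost anyway.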